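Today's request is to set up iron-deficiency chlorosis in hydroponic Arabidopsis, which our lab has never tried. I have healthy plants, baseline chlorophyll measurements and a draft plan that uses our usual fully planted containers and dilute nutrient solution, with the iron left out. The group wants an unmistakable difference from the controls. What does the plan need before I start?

Removing iron may not be enough. Starved roots turn up transporters that also let in manganese and zinc, which apparently drive some of the colour loss. Our weak solution and full containers both cut each plant's ration, calculated as concentration × volume ÷ plants, so I would expect fairly green leaves however quickly trace iron disappears. I will bring both metals up to normal Hoagland strength and house plants singly in 400 ml, controls included. Support for this is still slim, so I will check chlorophyll across several densities first.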